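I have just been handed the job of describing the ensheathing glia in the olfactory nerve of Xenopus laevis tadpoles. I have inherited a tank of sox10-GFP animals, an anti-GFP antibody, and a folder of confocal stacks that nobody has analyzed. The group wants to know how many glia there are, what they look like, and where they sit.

My first question is whether the label shows the cells I am after. In this nerve, I should expect the reporter to give just a few round cells, mainly near the surface, and the antibody won't rescue that. They could be precursors, or the transgene might not track endogenous Sox10. I'll call them "sox10-GFP-positive cells," since treating them as the sheath would get number, shape, and position wrong.

What I need is vimentin, which should reveal around 300 fusiform cells throughout each nerve. I'll electroporate fluorescent dextran into the nose to fill axons, wait about three days, and fix for an hour. Then I'll give 300 µm horizontal slices two nights in 1:250 antibody at 4°C and counterstain nuclei for counting.

Vimentin may also stain fibroblasts, so an outer sleeve won't convince me. I want processes surrounding axon bundles in reslices from the front, middle, and back. Even then, I'll write "putative."

This expectation rests on one line at stages 48–52, and other groups' findings vary. I'll count both labels in pilot stacks before committing.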